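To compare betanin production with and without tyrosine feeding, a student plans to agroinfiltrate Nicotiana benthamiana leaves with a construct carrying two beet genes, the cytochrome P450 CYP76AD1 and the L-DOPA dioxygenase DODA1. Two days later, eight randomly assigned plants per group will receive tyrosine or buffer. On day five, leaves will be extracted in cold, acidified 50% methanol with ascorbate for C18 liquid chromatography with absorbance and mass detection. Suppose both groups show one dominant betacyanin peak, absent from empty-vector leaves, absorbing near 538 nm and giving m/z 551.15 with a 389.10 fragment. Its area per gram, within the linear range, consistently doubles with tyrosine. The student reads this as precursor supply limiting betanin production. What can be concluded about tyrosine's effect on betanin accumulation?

Let's start with whether the doubling is real. The plants are randomised, there are eight per group, and the buffer treatment covers the handling. Cold extraction with ascorbate limits degradation, and the signal is in the linear range, so I'm comfortable that there is about twice as much of this pigment. Its absence from empty-vector leaves also ties it to the construct.

Now, what does that construct make? CYP76AD1 supplies L-DOPA and cyclo-DOPA, and DODA1 supplies betalamic acid, which condenses with cyclo-DOPA to give betanidin. That accounts for the 389 fragment. The parent at 551 is heavier by 162, so it carries a hexose. But neither gene adds a sugar, which means the leaf's own enzymes must be doing that step.

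That matters because betanin is specifically betanidin 5-O-glucoside, and nothing introduced here dictates the position. If the host glucosylates cyclo-DOPA or betanidin at the 5-position, we get betanin, which is quite plausible. If it uses the neighbouring 6-position, we get gomphrenin I. Would these measurements tell us which? Both have the same formula, both lose glucose to give 389, and their absorbance maxima are too close to rely on. Isobetanin, the C15 epimer, fits as well. A C18 column can separate these, but a lone dominant peak has no identity without a reference retention time, and none is mentioned. So the peak that doubles could be an isomer, with betanin minor or absent.

As for precursor supply, more pigment after adding its precursor is what limitation predicts, so that is a reasonable reading under these conditions, though it doesn't trace the added tyrosine into the product. It just applies to whichever compound this is.

So I'd conclude that tyrosine doubles the accumulation of a betanidin hexoside, and that its effect on betanin specifically isn't yet established. Before using that name, run the extract alongside, and spiked with, authentic betanin or red beet extract, on a gradient that resolves the isomers.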